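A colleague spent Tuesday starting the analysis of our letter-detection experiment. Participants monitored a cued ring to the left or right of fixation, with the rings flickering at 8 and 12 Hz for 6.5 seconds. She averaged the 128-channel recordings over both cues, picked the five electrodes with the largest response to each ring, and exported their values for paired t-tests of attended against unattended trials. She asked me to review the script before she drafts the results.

Attention can change a flicker response over the hemisphere on the same side as the stimulus, even when that response is largest on the other side. This script would never see such a change. Averaging over cues rightly avoids circularity, but keeping only the peaks assumes that attention turns up a fixed pattern. A null result would say little, and a positive one might understate the effect.

My main request is to replace the five-electrode tests with a cluster-based permutation test over the entire cap. Support for ipsilateral effects is still thin, and contralateral enhancement is also found, so both sides belong in the search.

She should first trim 0.5 seconds from flicker onset, then detrend and Fourier transform the six seconds remaining, which fit whole cycles of both rings. For every channel and condition, the trialwise complex coefficients F give evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|. Subtracting unattended from attended produces one map per participant, ring and measure.

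Next she should assign roughly seven neighbours to each channel, verifying connections over the midline. Neighbouring paired t-values that reach p < .05 and agree in sign are summed into clusters. At least 1,000 rounds of randomly sign-flipping participants' entire maps, each contributing its biggest absolute sum, provide the reference distribution. Her clusters must surpass its 95th percentile in magnitude and survive correction for two rings and two measures.

To compare measures, she can convert power to amplitude and calculate (attended − unattended)/(attended + unattended) from cluster averages. Leaving each participant out when choosing their electrodes prevents inflation.

Lastly, she should display the two condition maps with their difference. Pure gain would reproduce the response's shape, while displacement suggests altered topography, without fixing boundaries or sources. With these alpha-band tags, she must also inspect surrounding frequency bins. Spontaneous alpha is stronger ipsilateral to the attended side, and a ring-driven effect should stand out narrowly at its tag.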